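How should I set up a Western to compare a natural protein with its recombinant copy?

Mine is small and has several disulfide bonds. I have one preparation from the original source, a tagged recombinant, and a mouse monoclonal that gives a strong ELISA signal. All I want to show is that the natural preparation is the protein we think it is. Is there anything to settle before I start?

Most people would leave out reductant to save the epitope and trust the blot once the recombinant lights up. The flaw is that the two forms can respond differently to sample preparation. Monoclonal 1C4, for example, recognizes recombinant Ara h 2 either way, but can miss the natural allergen from roasted peanuts altogether until it is reduced. A good ELISA does not tell you which buffer to use.

For that pair, reduce by default. For yours, **test the natural protein both ways**:

1. Make a 4× buffer of 200 mM Tris at pH 6.8, 4% SDS, 40% glycerol, a trace of bromophenol blue and 300 mM DTT. Make a second without DTT.
2. Divide each preparation in two, and add one part of the appropriate buffer to three parts of sample.
3. Give the tubes 10 minutes at 95 °C. Load 2 µg per well, leaving a gap between treatments because DTT diffuses.
4. Run duplicate gels, one for Coomassie and one for transfer to nitrocellulose.
5. Block and probe. For 1C4, use 1:1,000, then alkaline phosphatase anti-mouse at 1:5,000 and BCIP/NBT. Your antibody may need another dilution.
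6. If you can, probe an extra membrane with a polyclonal, which sees several epitopes and is less affected by preparation. For an allergen, pooled allergic sera at 1:10 followed by anti-IgE will serve.

Then stick with the buffer that reveals the natural protein. A correctly sized band after reduction supports identity even if the other lane is empty. Where stain and polyclonal find protein that the monoclonal misses, suspect epitope recognition before loss or misfolding. Expect the tag to shift the recombinant upward a little, and don't read relative amounts from monoclonal band darkness.

This warning rests on qualitative evidence for one antibody, with no known mechanism. Other monoclonals really do need their target's disulfides, which is why you run both conditions.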